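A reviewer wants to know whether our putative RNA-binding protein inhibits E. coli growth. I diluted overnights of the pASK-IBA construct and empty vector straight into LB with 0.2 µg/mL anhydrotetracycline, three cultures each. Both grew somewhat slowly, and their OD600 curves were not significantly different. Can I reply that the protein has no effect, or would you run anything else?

I would repeat it with induction at OD600 0.5 before replying. Immediate exposure to anhydrotetracycline can inhibit empty-vector cells, so your reference may be slow enough to hide the protein's effect. An inducer-only test on plasmid-free cells would miss this.

Regrow three independent cultures per plasmid from OD600 0.05 without inducer, alongside the antibiotic-free, plasmid-free host. At 0.5, halve each culture and add either 0.2 µg/mL inducer or solvent. Follow OD600 from that moment, twice hourly for four hours, diluting as needed.

For each half, take D = log2(OD after two hours / OD at induction). Subtract the solvent half's D from the induced half's D, and test whether this difference is more negative for the construct than for the vector.

Show the reviewer that the induced and uninduced vector curves superimpose, since this timing has not been widely validated. If they diverge, cut the dose or wait longer, and verify protein production. Check cell shape for filaments as well. If the plasmids still behave alike, report no detectable inhibition within that window, as slow effects could go unseen.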